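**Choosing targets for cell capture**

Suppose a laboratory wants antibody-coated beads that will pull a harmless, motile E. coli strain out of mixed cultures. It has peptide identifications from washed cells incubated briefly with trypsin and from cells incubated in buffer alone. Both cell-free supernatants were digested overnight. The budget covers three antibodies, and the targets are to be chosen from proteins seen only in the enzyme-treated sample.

Remove soluble exported proteins from the shortlist before ordering antibodies. Annotate every hit as surface-anchored, secreted or cytoplasmic, then choose among the anchored ones. Subtracting the control is insufficient because trypsin can change what cells release or what survives handling. A secreted protein such as FlgM may therefore appear only after treatment, even with both supernatants fully digested, and an antibody against it may capture no cells. Evidence for this effect is limited and is extrapolated from Salmonella, so confirm each target by testing binding to intact cells.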